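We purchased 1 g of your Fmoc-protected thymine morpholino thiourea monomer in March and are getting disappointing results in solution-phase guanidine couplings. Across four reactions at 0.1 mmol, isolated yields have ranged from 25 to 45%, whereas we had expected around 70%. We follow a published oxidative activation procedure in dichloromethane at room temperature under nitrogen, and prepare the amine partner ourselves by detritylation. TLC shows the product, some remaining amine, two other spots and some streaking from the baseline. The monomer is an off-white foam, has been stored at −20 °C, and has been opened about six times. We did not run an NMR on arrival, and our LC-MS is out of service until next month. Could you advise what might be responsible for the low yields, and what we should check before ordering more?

We're sorry the yields have been disappointing. Leftover amine with two extra spots suggests that the activated monomer is being lost to side reactions, although TLC alone cannot rule out degraded monomer. We suggest checking the following:

- If your procedure uses iodine and 2,2,6,6-tetramethylpiperidine, that base is our first suspect, as it competes with the morpholine for the carbodiimide. Run a small blank without amine and co-spot it with your reaction. A matching, less polar spot would fit this adduct. Use N-ethylmorpholine instead, which forms no stable adduct. Start with 10 to 20 equivalents, since a large excess improves the yield without removing Fmoc. To 1.1 equivalents of amine in dichloromethane, add 1.2 of iodine, then the base, and the thiourea last.
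- Your amine may retain acid from detritylation, which slows coupling and can cause streaking. Free-base it, dry it thoroughly and check by NMR for residual salts and trityl material.
- Water converts the intermediate to the urea. Use freshly dried solvent, and identify that spot by seeing whether it grows in a deliberately wet blank.
- Run a proton NMR and TLC of the monomer, looking for dibenzofulvene, extra spots or solvent trapped in the foam. Let the vial warm fully before opening.

If the monomer is clean and yields stay low, try 1.2 equivalents with 1.5 of EDC hydrochloride and 2 of DIPEA in dichloromethane. Guanidines can stick to silica, so compare crude NMR conversion with isolated yield.

Please hold off reordering until you have the monomer spectrum. If it shows impurities, send it to us with the lot number so we can investigate.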